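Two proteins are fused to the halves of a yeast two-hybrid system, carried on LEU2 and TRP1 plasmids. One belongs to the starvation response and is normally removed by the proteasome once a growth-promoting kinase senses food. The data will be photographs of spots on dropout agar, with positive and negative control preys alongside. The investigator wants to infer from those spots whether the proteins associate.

A visible spot requires that both partners be present, that they bind, and that the cells then divide. An empty spot counts against binding only when the other two conditions hold.

At steady state, a protein's abundance is roughly its synthesis rate divided by its removal rate constant. Feeding activates the kinase and speeds removal, so ordinary agar can leave too little protein to switch on the reporter, even if it binds well.

Removal has two stages, marking and destruction. Blocking the marking kinase also blocks division, and easing the dose to recover colonies may restore the marking. Inhibiting destruction lets marked protein accumulate while the kinase continues to support growth. The proteasome is therefore the better target, at a dose the reporter strain tolerates.

1. Dissolve the proteasome inhibitor MG-132 at 7.1 mg/mL in DMSO to make a 15 mM stock.
2. Autoclave synthetic dextrose agars of three kinds: −Leu/−Trp, −Leu/−Trp/−His and −Leu/−Trp/−Ade. Selecting for both reporters together could conceal weak binding.
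3. At about 55°C, mix in 5 mL of stock and 0.3 mL of 10% SDS per liter. The final levels are 75 µM MG-132, 0.5% DMSO and 0.003% SDS. The SDS matters because yeast otherwise admits little inhibitor.
4. Prepare a parallel set containing DMSO and SDS alone.
5. Spot the pair and both controls everywhere, diluting tenfold from an OD600 of 1, and incubate for three days at 30°C.
6. Infer interaction if the pair exceeds the negative control under selection but resembles it on −Leu/−Trp. Dependence on MG-132 suggests that degradation hid the signal.

These amounts rest on limited evidence. Reduce the dose if controls struggle only with the drug, and verify accumulation by immunoblot before accepting a negative. The reasoning does not extend to vacuolar degradation, weak expression or misoriented fusions. Since many proteins are stabilized, a positive needs separate support, such as binding in vitro.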